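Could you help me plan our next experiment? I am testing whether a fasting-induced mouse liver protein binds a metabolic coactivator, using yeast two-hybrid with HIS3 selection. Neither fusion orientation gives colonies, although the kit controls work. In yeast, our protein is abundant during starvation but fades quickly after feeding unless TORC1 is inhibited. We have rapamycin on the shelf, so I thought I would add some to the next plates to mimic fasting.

Blank plates like yours can arise when fed yeast destroys a partner through the proteasome. Rapamycin sufficient to prevent that may also prevent growth, so target the proteasome first.

Pour your selection with 75 µM MG-132, 0.5% DMSO and, for uptake, 0.003% SDS. Include plates lacking only MG-132. Your kit strain can grow in three days at 30°C, and hidden binding may then show as growth above the negative control. The recipe is only lightly tested, so check by western that your protein rises, and follow any positive with a pull-down.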